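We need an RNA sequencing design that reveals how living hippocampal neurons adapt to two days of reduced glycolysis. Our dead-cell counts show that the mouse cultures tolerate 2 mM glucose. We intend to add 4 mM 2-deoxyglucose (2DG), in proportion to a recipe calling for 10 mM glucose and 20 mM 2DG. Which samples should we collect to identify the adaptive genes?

Before sequencing, compare death at 10/20, 5/10 and 2/4 mM against glucose-matched mannitol controls, and collect a mixture that inhibits without excess killing. Otherwise, you may profile dying neurons.

With glucose G, inhibitor D and respective half-saturation constants Km and Ki, competition gives flux v = Vmax × G/(Km + G + Km × D/Ki). Substituting D = 2G gives v = Vmax/(Km/G + 1 + 2Km/Ki).

Dilution enlarges Km/G, cutting flux despite the constant ratio. Glucose that suffices alone could thus become inadequate. The link between flux and death remains untested, so let your counts decide.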